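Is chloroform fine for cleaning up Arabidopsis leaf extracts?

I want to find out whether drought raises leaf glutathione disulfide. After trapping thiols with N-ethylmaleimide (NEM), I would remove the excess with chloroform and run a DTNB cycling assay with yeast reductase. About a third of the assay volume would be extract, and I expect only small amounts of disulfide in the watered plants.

Choose octanol. With neutralized disulfide standards at that extract fraction, dichloromethane costs about half the cycling rate, chloroform somewhat more and ethyl acetate the most, while octanol preserves nearly all of it. You need that sensitivity for your watered plants. The octanol procedure agrees with HPLC in human blood, but in leaves you should confirm recovery of spiked disulfide. Deproteinize with trichloroacetic acid, extract three times with five volumes of octanol, and discard the upper layer each time. Neutralize the aqueous layer and read it against standards processed in exactly the same way.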